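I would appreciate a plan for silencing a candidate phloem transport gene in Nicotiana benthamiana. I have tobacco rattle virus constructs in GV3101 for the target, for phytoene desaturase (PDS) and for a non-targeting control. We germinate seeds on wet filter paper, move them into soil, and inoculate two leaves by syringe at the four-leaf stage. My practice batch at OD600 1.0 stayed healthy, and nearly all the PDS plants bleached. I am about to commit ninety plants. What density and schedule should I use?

Stay with OD600 1.0. The detail I looked for was how your plants encounter the bacteria. If newly germinated seeds are steeped in Agrobacterium for many hours, this density can leave far fewer plants silenced than one around 0.3 to 0.4. Yours are inoculated by syringe at the four-leaf stage, so there is no prolonged seed exposure, and the ordinary leaf procedure applies. Your practice batch supports that choice.

On the day before inoculation, start cultures of the TRV1 strain and each TRV2 strain with the appropriate antibiotics. Shake them at 28°C for roughly 24 hours. Select plants of similar size and assign them to constructs at random, putting most into the target and non-targeting groups.

The next morning, spin down the cultures and suspend the pellets in buffer containing 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. To reach 1.0, divide the volume you want by the stock's OD600, take that much stock, and top up with buffer. Mix TRV1 with each TRV2 suspension one to one, and leave the mixtures on the bench for about three hours.

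That afternoon, infiltrate two leaves per plant from below, just as you did in practice. Use a separate syringe and tray for each construct to prevent carryover, and return the plants to the same growth conditions.

During the second week, begin watching the PDS plants for whitening of new growth. At about three weeks, collect equivalent tissue above the infiltrated leaves from several target and non-targeting plants, including the veins where you expect your gene to act. Run RT-qPCR to establish how far its expression has fallen, as the PDS plants only indicate that the system is working. Once knockdown is confirmed, proceed with your transport measurements.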